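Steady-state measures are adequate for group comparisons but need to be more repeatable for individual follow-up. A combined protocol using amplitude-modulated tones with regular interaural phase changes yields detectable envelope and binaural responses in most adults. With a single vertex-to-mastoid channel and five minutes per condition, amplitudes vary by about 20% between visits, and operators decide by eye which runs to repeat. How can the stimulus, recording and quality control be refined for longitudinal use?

The most useful change is to replace judgment by eye with automatic rules based on residual noise. Use noise-weighted averaging and record to a fixed noise target, ideally a fifth of the typical response amplitude or less, capped at about ten minutes. Repeat runs only for excess noise in nonharmonic bins or technical faults, since repeating small responses biases amplitudes upward.

To locate the variability, compare odd and even epochs in existing recordings. If their disagreement, allowing for the halved data, explains the 20%, longer recordings will help, although halving noise takes four times as long. Otherwise, suspect alertness, then earphone fit and electrode placement.

For the stimulus, spend the time on one strong condition, such as a 500 Hz carrier at 65 to 70 dB SPL, fully modulated near 40 Hz, switching between ±90 degrees about seven times per second at envelope minima. Measure the envelope response from short interleaved diotic runs, because a harmonic of the switching response falls exactly at the modulation rate and may modestly inflate that peak. If you want to check recording quality by comparing envelope responses across conditions, pilot modulation near 80 Hz instead. The harmonics have largely faded there, though the envelope response is also smaller in awake adults.

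Adding FCz and the other mastoid protects against one poor contact. Measure electrode positions, keep impedances below 5 kΩ, check calibration and insertion depth, and test at the same time of day with a silent film, because drowsiness reduces the 40 Hz response.

Then retest 20 to 30 adults to establish the smallest detectable change. If 20% is the within-person standard deviation, an individual currently needs a change of about 55% to exceed measurement error with 95% confidence.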